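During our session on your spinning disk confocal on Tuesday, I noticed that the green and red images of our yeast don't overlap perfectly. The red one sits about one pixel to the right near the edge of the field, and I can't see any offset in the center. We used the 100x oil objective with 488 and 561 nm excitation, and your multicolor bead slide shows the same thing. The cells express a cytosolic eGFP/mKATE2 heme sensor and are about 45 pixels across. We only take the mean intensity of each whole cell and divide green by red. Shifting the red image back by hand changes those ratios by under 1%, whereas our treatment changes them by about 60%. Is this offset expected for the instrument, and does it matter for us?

Yes, that offset is expected, and it doesn't matter for your measurement. Perfect overlap in the center with a small shift toward the edge is typical of lateral chromatic aberration, in which the optics magnify the two colors very slightly differently. About one pixel at the edge is normal even with a good 100x objective, and seeing it on the beads confirms that it comes from the optics rather than your cells.

You have also already done the test that counts. A one-pixel shift in a cell 45 pixels across affects only a thin rim, and correcting it changes your ratios by under 1% against a 60% treatment effect. Tuesday's data are fine to use as they are.

Carry on using one mask per cell for both channels, subtracting each channel's background before dividing, and keeping acquisition settings the same between conditions. If you show a ratio image, you may see a thin high rim on one side of the outer cells and a low rim on the other. That is just the offset, and choosing cells near the center avoids it.

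Registration would only become worthwhile if you moved to pixel-by-pixel analysis or small structures such as mitochondria. In that case, fit a scaling or affine correction to a bead image, since a single sideways shift would misalign the center. For now, keep the bead image with your data and note in your methods that correcting the offset changed ratios by less than 1%.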